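A uniform test flatters whichever candidates happen to work best under it. Screen fungal glutathione transferases on a fluorescent ester with glutathione always present, and some speed up while other usable enzymes vanish, probably because glutathione competes with the ester for space.

Similarly, when brain recordings and simulations are compared for a doughnut-shaped activity pattern, analysing only the most active moments favours the recordings. Drawing moments at random instead favours simulations that lack oscillations.

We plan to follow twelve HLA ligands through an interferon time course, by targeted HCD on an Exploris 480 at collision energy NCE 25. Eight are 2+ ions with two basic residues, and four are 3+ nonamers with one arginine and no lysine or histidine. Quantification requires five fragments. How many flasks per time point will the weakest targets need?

This budget depends on ranking different ions under one condition, so poor fit can pass for scarcity. NCE 25 corresponds to the glutathione or the sampling rule, and the 3+ ions are the likely losers. We could grow far more cells than necessary.

Ions whose charge outnumbers their Arg, Lys and His can fragment best in the mid-teens, about half the default of 30, probably through a loosely held proton. Five good fragments can already be present there, so that requirement doesn't justify 25. Energy offers more than two options, so scan it:

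1. Infuse standards at NCE 4 to 42, in steps of 2, with five scans each in random order.
2. Choose each precursor's energy by its fifth most intense fragment of at least three residues.
3. Measure detection limits at those energies, then calculate the flasks.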